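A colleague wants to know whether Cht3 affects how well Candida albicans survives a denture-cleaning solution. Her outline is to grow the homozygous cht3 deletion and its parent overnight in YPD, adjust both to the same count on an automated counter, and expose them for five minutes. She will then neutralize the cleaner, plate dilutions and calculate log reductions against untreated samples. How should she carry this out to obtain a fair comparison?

The comparison depends on what a colony represents, so the cell preparation needs attention first. This mutant clusters in YPD broth at both 30°C and 37°C. At m cells per particle, the counter reads about m-fold too low, and tubes with matched counts will contain more mutant cells.

Dividing by the untreated count does not remove the problem. A cluster yields a colony if even one member survives, so the mutant could appear more tolerant although its individual cells die just as readily.

I recommend these revisions.

1. Score cell bodies per particle under the microscope in a few hundred particles of the mutant and of its own parent.
2. If the mutant clusters, first try Winge agar, on which it shows no evident separation defect at 30°C. Use 0.3% yeast extract, 0.2% glucose and 2% agar, all w/v. Grow both strains at 30°C for 24 hours and restreak onto fresh plates for 14 hours.
3. Collect, wash and resuspend in PBS. Leave out any broth subculture, since separation may not last once growth resumes in liquid. Liquid Winge is no substitute, as it is used to induce filaments.
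4. Test the preparation against parallel cultures of both strains in YPD broth at 30°C. Wash all samples identically and score them blind. The mutant from broth should cluster; if it does not, check the strain and the scoring.
5. Compare m in the two plate suspensions before any cleaner is added.

If the values match, she should adjust the suspensions, run the exposure and calculate log₁₀(untreated colonies/treated colonies), allowing for dilution. If the mutant's value stays higher, multiplying starting counts by each strain's m gives cell input, but it does not make the inocula equivalent or reveal how many cells survived within a cluster. She should then report survival of colony-forming particles and withhold any claim about tolerance per cell.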